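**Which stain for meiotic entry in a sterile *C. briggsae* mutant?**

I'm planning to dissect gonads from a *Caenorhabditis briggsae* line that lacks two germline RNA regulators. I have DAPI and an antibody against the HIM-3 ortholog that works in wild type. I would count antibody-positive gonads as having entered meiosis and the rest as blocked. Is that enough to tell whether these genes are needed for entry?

**Best answer:** No. In one *C. elegans* mutant, germ cells enter meiosis without detectable HIM-3, so check before trusting a negative in your line. Stain it beside wild type, adding REC-8 and a penetration control, with antibodies that work in your species. Look for falling nucleoplasmic REC-8 and crescent-shaped nuclei. If these appear in permeable gonads and only the mutant lacks HIM-3, try phosphorylated SUN-1 first. A positive zone means entry; otherwise, withhold judgment and try another marker. Report a block only when nucleoplasmic REC-8 persists throughout and both meiotic morphology and marker staining are absent.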